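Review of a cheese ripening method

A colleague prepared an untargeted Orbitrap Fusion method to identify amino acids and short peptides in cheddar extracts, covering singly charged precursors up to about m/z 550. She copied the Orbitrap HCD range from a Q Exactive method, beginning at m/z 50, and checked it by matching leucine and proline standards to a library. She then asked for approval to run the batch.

Raise the general method's first mass to about 85 before running the batch. On the Fusion, detection of HCD fragments drops off above roughly five times that setting. The inherited 50 is fine on a Q Exactive, but here it risks weakening the large fragments of peptides above about m/z 250. Both standards are too light to expose this. Starting at 85 extends useful coverage to around 425. For needed fragments well beyond that, try their m/z divided by five.

Keep a second injection from 50 for precursors below about 250, since the proline and valine ions at 70 and 72 would otherwise disappear.

The evidence is modest and the effect has not appeared consistently across labs, so confirm it locally. Measure an amino acid, a tripeptide and a pentapeptide from 50, 70, 85 and 100 under identical energy and filling settings. Use absolute intensities to pick the lowest start that retains the necessary heavy ions. Leave collision energy tuning until afterward, and assess the peptide reference matches separately.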